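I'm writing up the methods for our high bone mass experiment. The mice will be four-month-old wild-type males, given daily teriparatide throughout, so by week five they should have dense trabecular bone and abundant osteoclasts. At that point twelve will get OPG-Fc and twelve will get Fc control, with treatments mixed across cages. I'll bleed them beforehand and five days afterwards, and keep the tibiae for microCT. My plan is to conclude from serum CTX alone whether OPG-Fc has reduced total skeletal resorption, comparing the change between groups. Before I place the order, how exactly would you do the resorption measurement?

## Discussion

What could separate these groups apart from resorption? I'll start with teriparatide. Both arms receive it, but each injection can move CTX for some hours. Feeding and time of day move it too. A fixed bleeding schedule handles all three.

Is the Fc control inert enough? Osteoclast precursors carry Fc receptors, but these respond mainly to clustered Fc. I expect little from a clean soluble preparation. Could antibodies against OPG-Fc blunt its effect? Five days after a first exposure leaves little time for that.

Does the dense bone mislead me? It would complicate a claim about activity per osteoclast or per unit of surface. Your claim concerns the whole skeleton, which is what circulating CTX reflects. Might leftover osteoclasts hide the response? They could blur a marker of cell number such as TRAP 5b. CTX depends on collagen actually being digested, so it should fall when that stops.

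What about the continuing teriparatide, or a rise in endogenous PTH as calcium dips? Both drive resorption through RANKL, which OPG-Fc blocks. I also see no reason for renal clearance to differ between these healthy groups. So I'm fairly confident that CTX will fall clearly and mean what you intend.

I would go ahead with serum CTX alone, using a mouse-compatible CTX-I ELISA such as RatLaps. Take both bleeds at the same clock time, after a six-hour fast with water, just before that day's teriparatide. Use the same site and collect about 100 microliters of blood, enough for the kit's serum requirement in duplicate. Separate the serum promptly and store it at −80 °C. Run each mouse's pair on one plate, with treatments balanced across plates. Then compare the change in log CTX between groups, and report the ratio with its confidence interval.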